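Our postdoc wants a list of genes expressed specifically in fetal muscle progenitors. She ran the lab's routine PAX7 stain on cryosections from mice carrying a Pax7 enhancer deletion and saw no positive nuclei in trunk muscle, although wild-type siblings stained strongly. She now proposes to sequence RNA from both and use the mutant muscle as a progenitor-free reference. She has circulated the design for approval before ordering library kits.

Optimize the stain on mutant muscle before ordering anything. The deletion may leave progenitors with too little PAX7 to detect, however bright the siblings look, and their transcripts would contaminate her reference.

She should try 10 minutes in −20°C acetone and 10 minutes of air-drying before blocking. Acetone is unproven for this genotype, so she should compare it with citrate and with both combined on adjacent mutant sections, including no-primary controls. The tissue qualifies as progenitor-free only if a stain that detects mutant progenitors elsewhere finds none and an independent marker agrees.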